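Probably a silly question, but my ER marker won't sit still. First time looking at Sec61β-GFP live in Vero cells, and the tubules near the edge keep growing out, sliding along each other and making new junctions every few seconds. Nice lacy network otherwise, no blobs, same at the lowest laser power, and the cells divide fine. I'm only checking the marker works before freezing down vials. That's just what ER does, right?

Yes, that's just what healthy ER does. Peripheral tubules constantly extend along microtubules, slide and fuse into new junctions over seconds, and the thin edges of Vero cells make this easy to see. With a lacy network, no blobs and normal division, your marker is working, so go ahead and freeze.

Harvest the cells while they're still growing, at about 70 to 80% confluence, and freeze 1 to 2 million per vial in 1 mL of your usual freezing medium, or complete medium with 10% DMSO. Cool them overnight at −80 °C in a slow-freezing container, then move them to liquid nitrogen. Thaw one vial to check recovery and fluorescence before you let the running culture go.

Save a short movie now, along with the settings and passage number. It makes a handy reference for later thaws.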